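When you screen timothy for a vernalization response, expect final leaf number to stay nearly flat in most accessions, even where cold almost halves the time to heading or is required for it. The usual cereal test, which looks for fewer leaves after chilling, will therefore misclassify responsive accessions as unresponsive. Growth may be diverted into side tillers, or the counts may be blurred by leaves added during chilling and by tillers that never head.

Leaf number remains valid in winter cereals and in the occasional timothy accession, such as Närekumpu, where it falls with chilling. The mismatch holds for greenhouse-grown timothy clones and is not established for seedlings, field plants or other forage grasses, so record heading there too, since it adds little work.

Score heading directly, which reveals the responses that leaf counts miss. One workable schedule is to chill vegetative plants at 6/4 °C in 8 h days for 2, 10, 12 and 15 weeks, keeping unchilled controls at 20/15 °C in 12 h days. Stagger the starts so that all enter long days together. Then grow them at 20/15 °C for about 100 days, recording heading dates and reporting non-heading plants separately.

Use 16 h days after chilling, which separate accessions better than 12 or 20 h. At 12 h even chilled plants fail to flower, while 20 h can hide a cold requirement. The northern line BOR N needs cold at 16 h but heads without it in about five weeks at 20 h, although this is not established for other northern accessions.

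Do not count stem extension as flowering, because unchilled northern plants often form stems without heads. One way to keep these apart is to score main and side tillers as vegetative, elongating or generative.

Include known northern and southern accessions as references, and repeat the trial. Even at a nominal 16 h, the same accession and chilling treatment can give no heading in one run and heads on every main tiller in another, possibly because greenhouse warmth and natural light differ. If an accession never heads, retest it at 20 h, applying the result only to that day length.

Call an accession unresponsive if it heads equally quickly and completely without cold in repeated runs, facultative if cold advances or increases heading, and cold-requiring if only chilled plants head. Base every classification on heading and tiller type in chilled and unchilled plants grown together, and state the photoperiod.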